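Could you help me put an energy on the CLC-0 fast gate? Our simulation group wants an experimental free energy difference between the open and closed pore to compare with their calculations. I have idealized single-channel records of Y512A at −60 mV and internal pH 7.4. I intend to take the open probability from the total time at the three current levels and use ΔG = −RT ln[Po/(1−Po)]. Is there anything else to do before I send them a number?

Remove every zero-current event longer than five fast closed-time constants, about 50 ms, before calculating Po. Obtain that constant from the initial straight portion of the semilogarithmic cumulative zero-current dwell distribution. Y512A still closes its slow gate frequently under your conditions, sometimes for under 200 ms, so trimming by eye is insufficient. Counting that time lowers Po and makes opening look less favorable than it is. Use the remaining times with zero, one and two pores open in Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), then calculate ΔG. If the simulations allow another background, C212S is much cleaner.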